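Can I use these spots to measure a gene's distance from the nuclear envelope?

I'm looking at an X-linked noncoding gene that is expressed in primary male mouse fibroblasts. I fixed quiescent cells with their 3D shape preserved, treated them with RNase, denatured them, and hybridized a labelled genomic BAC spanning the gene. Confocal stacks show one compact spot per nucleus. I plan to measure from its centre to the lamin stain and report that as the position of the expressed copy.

FISH spots appear where the probe finds its target. When that target is RNA, a single spot can be an accumulation away from the gene, and it needs checking against the DNA locus. Your cells were RNase-treated and denatured, so your BAC is already detecting the locus itself. One spot is expected from a male cell's single X, and any expression must come from that copy. Go ahead as planned: measure the shortest 3D distance from each spot's centre to the lamina, in micrometres, and report the distribution.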